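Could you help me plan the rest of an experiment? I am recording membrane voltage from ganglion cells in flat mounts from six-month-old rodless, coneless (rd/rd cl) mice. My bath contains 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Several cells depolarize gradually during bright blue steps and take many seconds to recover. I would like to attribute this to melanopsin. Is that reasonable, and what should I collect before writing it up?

Yes, it is reasonable, and you can keep your present bath.

That mixture can mislead when cones are driving OFF bipolar cells. DNQX at 40 μM may spare some GluK1 kainate receptor signaling, leaving ganglion cells hyperpolarized during illumination and bursting afterward. The effect varies between labs and may escape population spike recordings, so people using intact retinas should check voltage before and after adding the GluK1 antagonist ACET at 1 μM.

Your mice have no rods or cones. There is no photoreceptor glutamate release for light to interrupt, so you have no need for ACET. I would proceed as follows.

1. Dark-adapt the tissue and let the three drugs equilibrate. They remain useful for reducing the spontaneous synaptic activity common in degenerated retina.
2. Present steps of about 15 seconds, from roughly 11 to 13.5 log photons/cm²/s. Wait for full recovery between them so that one response does not contaminate the next baseline.
3. Measure the final five seconds of each step against the preceding dark voltage. Follow the lower envelope of the trace so that spikes do not inflate the amplitude.
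4. Plot amplitude against intensity, and assess recovery after offset separately. Look for a slow depolarization that emerges around 12 log photons/cm²/s, increases with brightness and outlasts the stimulus by many seconds.
5. Fill the cells with tracer and stain for melanopsin. Your drugs leave gap junctions working, so a cell could be receiving its signal from a photosensitive neighbor. Staining in the recorded cell supports an intrinsic response, while an unstained cell coupled to stained ones suggests a relay.

If the intensity series fits, report the responses as melanopsin-driven.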